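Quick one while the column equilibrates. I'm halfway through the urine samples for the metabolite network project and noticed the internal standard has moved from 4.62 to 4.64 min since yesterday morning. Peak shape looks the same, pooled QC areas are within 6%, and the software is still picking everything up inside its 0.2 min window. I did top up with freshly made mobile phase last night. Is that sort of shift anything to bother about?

No, that's fine. A shift of 0.02 min is just over a second, or about 0.4%, and is normal after adding fresh mobile phase. With unchanged peak shape, QC areas within 6% and everything well inside the window, there's nothing to adjust.

Note the top-up in the run log and carry on with your usual pooled QC once the column has equilibrated. I'd only look again if the retention time keeps moving in one direction across successive QCs and approaches the edge of the window.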